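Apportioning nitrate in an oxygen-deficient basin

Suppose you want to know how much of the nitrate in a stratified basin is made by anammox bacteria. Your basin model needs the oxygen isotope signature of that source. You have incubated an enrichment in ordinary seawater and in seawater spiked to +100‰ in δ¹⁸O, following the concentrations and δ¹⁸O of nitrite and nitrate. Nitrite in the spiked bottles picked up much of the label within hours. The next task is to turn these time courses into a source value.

Such curves arise when cells rapidly exchange oxygen between nitrite and water. Labelling magnifies any error in modelling that exchange, so fitted isotope effects can drift with the water. This includes E in the source signature, δnitrate ≈ ⅔δnitrite + ⅓δwater − E. Fitting both waters jointly would carry hidden bias into your budget.

Add waters near +25 and +55‰, fit each bottle separately, and plot every parameter against water δ¹⁸O. Pool only if nothing trends. Otherwise, favour the ordinary-seawater E, which is not proven unbiased, and rerun the budget across the full range.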